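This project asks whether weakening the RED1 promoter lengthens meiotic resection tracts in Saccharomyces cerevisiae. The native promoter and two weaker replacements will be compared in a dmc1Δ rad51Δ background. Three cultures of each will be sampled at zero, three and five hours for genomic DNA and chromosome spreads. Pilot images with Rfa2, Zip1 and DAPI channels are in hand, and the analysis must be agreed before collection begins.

**Primary outcome.** Resection will be measured by hotspot Southern blot as signal above the parental fragment divided by lane signal, minus the zero-hour value. Breaks will be quantified separately. Whole-nucleus Rfa2 is unsuitable because it includes clumps in DAPI-poor areas, which arise without resection and become more frequent with less Red1. They would mimic the predicted effect.

**Controls.** Each promoter will have a rad50S strain, providing breaks without resection. Its images will inform common area and DAPI thresholds for clumps, applied blind.

**Imaging outcomes.** We will score at least 100 Zip1-positive nuclei per strain before spindle separation, retaining those with clumps. We will report clump frequency and the clumps' share of background-subtracted intensity. Foci and tracks will be summed outside clumps within an unfilled chromatin mask, less retained area times background per pixel.

**Interpretation.** Because masking is unvalidated, images will support no resection inference unless corrected rad50S signal nears baseline and differences persist across reasonable thresholds. Agreement in direction with the blot will not count as validation.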